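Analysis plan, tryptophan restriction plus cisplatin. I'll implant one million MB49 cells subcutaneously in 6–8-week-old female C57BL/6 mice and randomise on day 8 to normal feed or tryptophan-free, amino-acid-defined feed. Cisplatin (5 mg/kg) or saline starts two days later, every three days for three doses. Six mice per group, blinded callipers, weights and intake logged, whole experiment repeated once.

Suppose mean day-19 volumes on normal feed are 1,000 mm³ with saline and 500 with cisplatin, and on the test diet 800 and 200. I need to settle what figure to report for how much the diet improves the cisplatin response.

Your diet slows the tumour by itself, so that effect has to come out before you credit it with helping cisplatin. The usual approach compares treated-to-control ratios, and it was built for tumours growing roughly exponentially, where independent effects multiply. MB49 at these sizes should fit reasonably well. Growth may be slowing by 1,000 mm³, but your saline groups are close in size, so that should distort both ratios similarly. The logged growth curves will show any marked plateau.

I also wondered whether eleven days is long enough to lower tryptophan. It is an essential amino acid with a small free pool and continuous breakdown, so circulating levels should fall within a day or two of withdrawal. Protein turnover would have to replace the dietary supply almost completely to prevent that, which is unlikely. A plasma measurement would document the fall, but I wouldn't doubt the comparison on that account.

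The remaining issue is attribution. The test feed differs from normal feed in its base ingredients, and mice eat less and lose weight without tryptophan. Those effects could plausibly contribute, so a claim about tryptophan specifically would need a matched complete amino-acid diet, ideally pair-fed. They don't invalidate a figure for the diet as given, provided you dose by current weight and don't selectively lose sick mice.

I would report a twofold improvement in the relative cisplatin response. Cisplatin leaves 50% of control volume on normal feed (500/1,000) and 25% on the test diet (200/800), so inhibition rises from 50% to 75% and the ratio of ratios is 0.5. Equivalently, independent effects predict 400 mm³ and you observe 200. Take the confidence interval from the diet-by-cisplatin interaction on log volumes, with experiment as a block, and report weight loss alongside it. The direct comparison of 500 with 200, a 60% reduction, includes the diet's own effect and overstates the enhancement.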